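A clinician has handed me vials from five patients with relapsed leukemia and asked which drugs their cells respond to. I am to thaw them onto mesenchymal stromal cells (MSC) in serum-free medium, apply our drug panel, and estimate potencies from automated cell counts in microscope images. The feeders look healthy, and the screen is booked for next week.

A rushed screen could give me false potencies, because leukemia cells added in fresh medium can pull stroma into uncountable clumps. I will condition screening medium on separate MSC for three days, centrifuge it, and immediately suspend the thawed cells in it. Gently adding one volume to the two already in each well gives one third conditioned medium. This reduces detachment without apparently altering drug responses. Evidence is limited, so I will compare both media on several samples, inspect the cocultures, and repeat any that detach strongly.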